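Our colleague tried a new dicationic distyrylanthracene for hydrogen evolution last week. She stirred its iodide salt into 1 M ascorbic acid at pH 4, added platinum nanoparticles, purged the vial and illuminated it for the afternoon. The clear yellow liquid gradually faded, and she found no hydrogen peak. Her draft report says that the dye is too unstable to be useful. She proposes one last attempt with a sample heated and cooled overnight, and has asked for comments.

The report should not reject the dye yet. A clear, fading, inactive mixture is what this kind of emitter gives when it is dissolved. It becomes reactive and more photostable once packing restrains it. High ionic strength does not ensure packing, and excess ascorbate can undo it, probably by exchanging with the original iodide.

She should supply extra iodide deliberately, since this charge-diffuse anion binds the headgroups and joins the aggregate. Chloride or nitrate would be poor substitutes, and concern about poisoning platinum is no reason to omit it. A reasonable start is 25 µL of 1 M sodium iodide per millilitre of final mixture. She should vary that dose in her ascorbate medium, choose the point where fluorescence quantum yield stops climbing, and verify particles by microscopy. Hydrogen should then be compared with a vial given water in place of salt.

I would drop the overnight heating. Larger, tidier crystals can be around ten times less active than rapidly precipitated ones. Evidence beyond one dye family is lacking, but splitting a batch would settle it for hers.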